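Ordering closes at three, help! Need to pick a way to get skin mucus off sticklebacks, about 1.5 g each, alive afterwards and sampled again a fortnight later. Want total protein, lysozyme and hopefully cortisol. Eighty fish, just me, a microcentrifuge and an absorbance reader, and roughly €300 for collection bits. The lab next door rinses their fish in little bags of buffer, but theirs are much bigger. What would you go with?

Go with the bag rinse, scaled down. It's quick single-handed and gentler than scraping.

1. Order 200 small polyethylene zip bags (about 5 × 8 cm), 1,000 low-binding tubes, tips and PBS tablets, which should fit your budget. Check you have anaesthetic, a BCA kit, Micrococcus substrate, lysozyme standard and plates.
2. Lightly anaesthetise each fish in buffered MS-222 (about 100 mg/L, per your approved protocol), dip in clean water and drain briefly.
3. Bag it with 300 µL of PBS at tank temperature and massage gently for 30 seconds, minding the spines. Move it to aerated recovery water.
4. Snip a corner, drain into a tube on ice, spin at 10,000 g for ten minutes and freeze three aliquots, ideally at −80°C.

Pilot five spare fish first. If lysozyme is too dilute or the spines puncture bags, stroke one flank with a flocked swab and elute in 150 µL, so add a pack today. Swabs can retain some proteins more than others, so before switching, split pooled mucus and compare each target with and without a swab at the same dilution. Keep your method identical at both visits and express results per mg of protein.

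Cortisol is the uncertain part, and a sensitive ELISA kit could swallow your budget, so freeze an aliquot and decide later. Sample within about three minutes of netting, and avoid repeatedly chasing fish in the same tank.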